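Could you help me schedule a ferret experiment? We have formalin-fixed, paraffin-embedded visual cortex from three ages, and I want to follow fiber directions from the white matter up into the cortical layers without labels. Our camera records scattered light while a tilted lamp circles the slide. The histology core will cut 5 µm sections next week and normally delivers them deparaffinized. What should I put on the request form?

Write "leave in paraffin, no solvents, stain or mountant," and scan the dried slides that way, setting exposure on the bright waxed tissue. Wax gives strong scattering and orientations in both white and gray matter, probably by increasing refractive index contrast around fibers. After xylene, your white matter would remain measurable, but the cortex would sink into noise, and staining would only partly restore it. Evidence for this advantage is limited, so confirm that coherent cortical directions recur in adjacent sections before releasing any slides for dewaxing and staining.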